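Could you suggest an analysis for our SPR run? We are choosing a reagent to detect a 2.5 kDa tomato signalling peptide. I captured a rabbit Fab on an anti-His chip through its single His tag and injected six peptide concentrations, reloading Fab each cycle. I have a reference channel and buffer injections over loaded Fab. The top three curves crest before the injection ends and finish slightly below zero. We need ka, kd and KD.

Plan on fitting association and dissociation separately, cutting association before the downturn and letting dissociation settle at a free offset.

Peptide binding can apparently release Fab held by one His tag. Your buffer cycles contain no peptide, so they miss this extra loss. Losing only 1% of a 50 kDa Fab erases about a fifth of your maximum peptide signal. A global 1:1 fit forces decay to zero, so it would probably overestimate kd and distort ka.

1. Subtract the reference channel and Fab-loaded blanks. Confirm that the sag or negative tails grow with concentration, and rule out peptide binding to the reference. If both features vanish after subtraction, fit globally as usual.
2. Otherwise, export the curves and keep each association only up to its plateau. Fit R = Req × (1 − exp(−kobs × t)).
3. Fit kobs = ka × C + intercept, with C in molar units. The slope is ka.
4. Fit dissociation to R = A × exp(−kd × t) + offset, timing from the end of injection. Allow negative offsets, because lost Fab lowers the baseline.
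5. Calculate KD = kd/ka. If the rates are too fast to resolve, fit the plateaus before any sag to Req = Rmax × C/(KD + C) and report only KD.
6. Check that kobs is linear in C, its intercept is compatible with kd, and kd does not climb with concentration. Shift the windows and drop the top concentration to test stability.

The mechanism is unproven and this workaround lacks independent validation, so bias may remain. A constant offset only approximates continuing loss. If estimates move or residuals curve, repeat with biotin capture.

Report all exclusions, the antibody format and the capture method. If your tomato assay will use full-length IgG, measure that too, since format and capture can shift affinity severalfold.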